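"Undetected in the starting sample, so not a real binder" is an easy misreading when gut bacteria are sorted with a sugar-binding protein. Rare binders may become detectable only through sorting. Comparing recurrent rejects with blanks and testing them in culture can recover them.

Reads that match the reference genome poorly are just as easily written off when tracking cell clones by their vector insertion sites. Yet one abundant clone's reads may all fail together, possibly through a local sequence difference. Known clones help to set better filters. Both fields lose a particular kind of true case to a rule suited to the majority, as the worked case explores.

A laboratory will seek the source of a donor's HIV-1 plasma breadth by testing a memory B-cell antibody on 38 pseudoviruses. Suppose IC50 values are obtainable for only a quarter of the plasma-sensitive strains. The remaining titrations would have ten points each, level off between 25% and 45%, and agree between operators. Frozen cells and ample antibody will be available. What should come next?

Most of the evidence would have been excluded by one number. When exclusions share a trait, the rule may be selecting against that trait. Here incomplete inhibition is the counterpart of rarity or a poor sequence match. Treating it as resistance understates breadth and invites needless cloning, while adding antibody merely extends the flat part of each curve.

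The next step is reanalysis, because an antibody that stalls below 50% may still share the plasma's specificity. Let the fitted plateaus vary, and determine sensitivity and potency at 20% absolute inhibition for every strain, requiring reproducible dose dependence. This working cutoff needs its own blanks: an irrelevant antibody should give no IC20, and weak neutralizers should remain narrow. Raise it if control noise crosses it. Then compare with plasma ID50, retaining the candidate if sensitive strains overlap and the ranks correlate strongly and negatively.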